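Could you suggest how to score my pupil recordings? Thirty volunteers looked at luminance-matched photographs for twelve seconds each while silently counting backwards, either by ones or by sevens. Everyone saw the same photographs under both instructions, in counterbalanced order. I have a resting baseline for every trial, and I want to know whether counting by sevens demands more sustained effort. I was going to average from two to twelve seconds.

Go ahead with that window. Dropping the opening seconds causes trouble when you compare different kinds of image, because their pupil responses can separate within about half a second even at equal luminance. Your conditions use identical photographs, and your question concerns only sustained effort, so there is no early difference between image categories to lose.

Subtract each trial's baseline from its mean diameter between two and twelve seconds. Average those values for each volunteer and instruction, then report the paired difference, sevens minus ones, with its confidence interval.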